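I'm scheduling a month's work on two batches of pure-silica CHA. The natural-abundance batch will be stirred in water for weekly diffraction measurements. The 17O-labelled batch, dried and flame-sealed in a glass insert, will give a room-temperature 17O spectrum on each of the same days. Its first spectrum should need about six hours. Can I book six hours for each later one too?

Whenever a project includes both an isotope label and a long soak, I check whether the two meet. A solid can trade atoms with a liquid while looking unchanged, but it needs contact to do so.

For CHA that contact would be costly. Despite its hydrophobicity, and even starting with few silanols, a week of stirring in water can replace 40–50% of its oxygen. A labelled sample would then need roughly three to four times as many scans.

In your plan, however, only the natural-abundance batch gets wet, and it has no label to lose. The enriched powder stays dry behind glass, which is just how such material should be kept, and 17O doesn't decay. Book the same six hours each week, and use the same acquisition settings throughout.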